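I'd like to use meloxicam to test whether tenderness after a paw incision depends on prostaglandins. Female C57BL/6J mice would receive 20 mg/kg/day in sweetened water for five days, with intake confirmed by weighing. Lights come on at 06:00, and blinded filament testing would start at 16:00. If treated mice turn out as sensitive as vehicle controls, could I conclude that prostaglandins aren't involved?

Best answer: Your evidence of dosing covers a whole day, whereas your test samples a few minutes of it. An inhibitor's failure is informative only if it was acting during those minutes. When subjects take it mainly at other hours and eliminate it rapidly, they can be fully dosed on paper and nearly untreated at testing.

Mice drink chiefly in the dark, and you would test ten hours after that ends. With meloxicam's half-life of about 2.3 hours, only around 5% of the dawn level would remain, plus whatever daytime sips supply. Effects in tissue might linger, but you couldn't assume so, and could end up dismissing a pathway that was never adequately blocked.

So no, that conclusion wouldn't follow. Meloxicam in water usually falls below its estimated therapeutic range later in the day, even with intake confirmed. Don't raise the concentration or merely test earlier, because five days at this dose can already cause gut injury and serious illness, particularly in females. For your question, discuss a single 5 mg/kg subcutaneous injection with your veterinarian, and test well inside the roughly six hours that it covers. Include treated, unoperated mice to reveal effects on the measurement itself. If you need days of inhibition, switch to a drug with evidence of stable levels, such as carprofen.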